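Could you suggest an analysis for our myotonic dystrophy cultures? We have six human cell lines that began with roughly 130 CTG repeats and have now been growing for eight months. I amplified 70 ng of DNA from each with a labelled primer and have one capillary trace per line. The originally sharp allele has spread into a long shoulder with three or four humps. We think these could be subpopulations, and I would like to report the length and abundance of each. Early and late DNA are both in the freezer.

The customary analysis fits each trace once and calls every hump a population, but another PCR from the same tube may put the humps elsewhere. Although 70 ng contains about 10,000 genomes, possibly only a few long templates amplify. Direct evidence is thin and comes from mouse CAG repeats, so measure the variation in your material.

Begin with about eight separate PCRs on two or three lines, and reinject one product to gauge instrument noise. Then give every line at least three to five independent reactions as a starting point. Increase that to (s/d)² if needed, where s is the pilot standard deviation and d is your target standard error.

Use the early DNA for baseline length and width. Scale each late trace to unit area, fit Gaussians covering about 98% of it, and match them between reactions with a tolerance well below their spacing.

Report each hump's position, height and area with standard deviations, plus how many reactions contained it. If few recur, present the averaged distribution and expanded fraction. Before quoting abundances, test known mixtures, since longer alleles are underrepresented.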